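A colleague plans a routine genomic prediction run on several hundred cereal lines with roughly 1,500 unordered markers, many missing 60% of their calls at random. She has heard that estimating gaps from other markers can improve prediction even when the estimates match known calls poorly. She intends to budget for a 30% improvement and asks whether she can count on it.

With 60% missing, her markers are in the range where multivariate imputation gains most over means, despite poor recovery of masked calls. The size of the gain is not assured, however. Roughly 30% despite near-zero R² applies to grain yield in tropical maize, and gains vary by panel and trait and can be small.

She should remove that figure from her budget and proceed, keeping markers with up to about 70% missing and filling them by iterative random forest regression on the other markers, even if recovery looks poor.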